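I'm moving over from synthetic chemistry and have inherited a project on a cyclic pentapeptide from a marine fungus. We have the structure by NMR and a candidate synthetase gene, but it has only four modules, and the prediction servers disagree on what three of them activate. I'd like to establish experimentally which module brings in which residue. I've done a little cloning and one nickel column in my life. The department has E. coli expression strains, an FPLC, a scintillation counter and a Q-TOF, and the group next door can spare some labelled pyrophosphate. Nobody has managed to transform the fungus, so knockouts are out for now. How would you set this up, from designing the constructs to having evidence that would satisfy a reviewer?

I would express each module's adenylation-thiolation (A-T) pair, screen by pyrophosphate exchange, and confirm loading on the Q-TOF. Four modules can make five residues if one acts twice, so look for a repeated residue. Also check the gene model and neighbouring genes for a missing A domain.

Use cDNA or codon-optimised synthetic genes to avoid introns. Choose boundaries in the linkers of an AlphaFold model, trying two His-tagged versions per module. Induce BL21(DE3) with 0.1 to 0.2 mM IPTG overnight at 16 °C, then purify by nickel and gel filtration. If a construct is insoluble, try an MBP fusion or include the preceding condensation domain.

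After radiation training, start with 1 µM enzyme, 2 mM ATP, 5 mM magnesium chloride, 0.2 mM labelled pyrophosphate and 1 mM substrate at pH 7.5 for 20 minutes. Test the twenty standard amino acids plus any unusual residues and their precursors, remembering that D and N-methyl residues usually start as plain L forms. Include no-substrate blanks and a known active domain. Exchange needs the reverse reaction and can miss an active domain, so before redesigning a silent one, rescreen it by hydroxylamine trapping, a colour assay needing only the forward reaction.

Then install the phosphopantetheine arm with Sfp and CoA (+340 Da), and look for an ATP-dependent gain of the residue mass. If you see multiples of it, cut amino acid and ATP to about two equivalents per protein to reveal single loading.

Reviewers will want replicated profiles, kinetics for the best substrates, and no loading when the carrier serine is mutated to alanine. Proving that this gene makes your peptide takes heterologous production, usually in Aspergillus, or full reconstitution.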